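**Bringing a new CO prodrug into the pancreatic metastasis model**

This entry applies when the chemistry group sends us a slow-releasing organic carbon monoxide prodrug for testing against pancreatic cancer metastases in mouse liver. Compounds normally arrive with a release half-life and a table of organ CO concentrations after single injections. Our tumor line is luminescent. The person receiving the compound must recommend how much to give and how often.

Base the recommendation on tumor response and tolerability. Organs carry substantial CO of their own, probably bound to hemoproteins, and a dose can slow metastasis without detectably increasing the total.

1. **Screen healthy mice.** Record weight, clinical signs and carboxyhemoglobin to exclude unsafe doses. Keep doses with low carboxyhemoglobin, because it predicts efficacy poorly.

2. **Write down the decision rule.** Define the smallest useful slowing of growth. The lowest tolerated dose that reaches it, with the 95% confidence interval for d in step 5 below zero, will advance. Fixing this early stops the results from shaping the rule.

3. **Pilot against the CO-depleted product.** Treat about six tumor-bearing mice per group for two to four weeks, with a matched control for every dose. This is the decisive step, because it shows whether the released CO does anything useful. Start around 5 mg/kg for half-lives near 1.5 hours. Little is known below that dose, so consider a lower arm.

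4. **Hold the weekly total constant across schedules.** Otherwise frequency is confounded with amount. Run the schedules concurrently, since the advantage of splitting doses is still uncertain.

5. **Model the weekly images.** Fit log(signal) = a + b×day + c×treatment + d×day×treatment with generalized estimating equations. Cluster by mouse, because repeat images are correlated. The term d measures the difference in growth rate, and a useful regimen may give roughly −0.05 per day.

6. **Examine the livers.** Histology checks that less light means less tumor. Add a downstream marker such as nuclear SP1 after repeated dosing. It is not validated for choosing doses or for healthy tissue.

7. **File organ CO as descriptive data.** Detecting a change takes about 16 × (SD/difference)² mice per group, often dozens, so a small null comparison cannot show that delivery failed. Other strains, donors or sampling times may give a rise. Show that it tracks response in our model before selecting on it.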